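Dear colleague,

You might think that bacteria engineered to catch virus-like particles work poorly if they bind blank particles nearly as well. But the blanks, which lack the targeted envelope protein, are unusually sticky, probably through sugars on their surface. Adding a competing sugar lowers that background and reveals the capture.

Fly researchers meet something similar. Their inactive control version of a nerve-silencing toxin can itself dull larval attraction to odours, perhaps through toxicity, so silencing seems to cost less than it does. In each case, the control imitates the effect being sought.

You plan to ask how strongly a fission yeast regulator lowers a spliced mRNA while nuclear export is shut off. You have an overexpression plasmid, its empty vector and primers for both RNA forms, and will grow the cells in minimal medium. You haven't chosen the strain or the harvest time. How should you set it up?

However you stop export, your empty-vector cells will endure it too, and could become your sticky blank. In budding yeast, the nuclear exosome can degrade retained mRNA so thoroughly that further repression disappears. If your organism does likewise, you would mistake a strong regulator for a weak one. That is only a suspicion, particularly as budding yeast labs don't all agree.

Borrow from both examples: suppress the background activity, and keep an unperturbed group. The budding yeast solution is mex67-5 rrp6Δ, so try combining a conditional export mutant with loss of Rrp6, if the combination is viable. Compare empty vector in wild type, each single mutant and the double over a time course. Look for a fall with the block and recovery with the deletion. If you find both, use the double mutant, harvesting once old message has decayed and while the control's spliced RNA is still plentiful.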